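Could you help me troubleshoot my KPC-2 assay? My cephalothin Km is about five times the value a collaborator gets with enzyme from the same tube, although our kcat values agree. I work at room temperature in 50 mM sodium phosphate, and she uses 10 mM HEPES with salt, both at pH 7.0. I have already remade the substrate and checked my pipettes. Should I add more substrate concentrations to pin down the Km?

More points would only sharpen an inflated estimate. The likely cause is your phosphate, which competes with cephalothin for KPC-2, probably at the pocket that holds the substrate's carboxylate. With a Ki close to 7 mM, the factor 1 + [phosphate]/Ki comes to about eight for you. The real shift varies with conditions, so a fivefold gap with matching kcat is plausible.

Begin by repeating your curve in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Avoid stronger HEPES, which can push Km up too, and make sure your stocks contribute less than 0.5 mM phosphate.

Next, confirm the cause with replicate curves in 10, 30, 60 and 100 mM phosphate at the same pH. Top up the weaker solutions with NaCl to match the ionic strength of the strongest, because salt has its own effect on rates. Fit everything together to v = Vmax[S]/(Km(1 + [phosphate]/Ki) + [S]), and use an F-test against mixed inhibition. You should see Km grow while kcat holds level.

Finally, match your collaborator's buffer and salt exactly before comparing numbers again.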